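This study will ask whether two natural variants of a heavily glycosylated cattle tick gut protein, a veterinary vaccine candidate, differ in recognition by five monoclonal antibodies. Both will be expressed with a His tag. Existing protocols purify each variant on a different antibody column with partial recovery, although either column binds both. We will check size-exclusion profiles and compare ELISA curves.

Only variants purified with the same column antibody will be compared. In HIV-1 Env trimers, column choice can alter binding at distant epitopes despite a normal overall shape. That is a risk for this glycoprotein, and size exclusion cannot dismiss it.

Before moving either variant, we will split one harvest across both columns, matching elution and size exclusion. All five antibodies and both column antibodies will be titrated in replicated, equally loaded tag-capture ELISAs. Shifts in either direction will require confirmation by a second harvest and surface plasmon resonance. We will adopt whichever column best preserves the five epitopes.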